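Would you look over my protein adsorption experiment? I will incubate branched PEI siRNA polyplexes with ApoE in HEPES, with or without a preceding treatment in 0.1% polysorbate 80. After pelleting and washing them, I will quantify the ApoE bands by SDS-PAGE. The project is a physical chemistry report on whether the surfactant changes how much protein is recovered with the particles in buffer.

Comparing ApoE bands is the standard approach, and it goes wrong when the strongest band is taken to identify the best delivery vehicle. This precoat increases recovered ApoE while eliminating polyplex uptake in serum-free glioma cells. Your report, though, asks about protein recovery itself, which is exactly what pelleting and a gel measure.

Split each independently prepared batch between the two treatments. Keep ApoE input, incubation, centrifugation and washing identical. Carry ApoE without polyplexes through the same procedure, both with and without surfactant, to account for protein that sediments or sticks to the tube on its own.

Resuspend the pellets in equal volumes and load equal portions beside known amounts of ApoE. Quantify within the linear range of the stain, subtract the matching blank, and report the difference between treatments with its variation across batches. You should expect more protein with the precoat.

You need no cell assay to support that conclusion. Keep the polysorbate arm, run the experiment as planned, and describe the result as ApoE recovered with the polyplexes in buffer.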